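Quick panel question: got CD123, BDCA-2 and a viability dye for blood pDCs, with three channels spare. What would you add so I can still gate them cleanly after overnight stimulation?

I'd add HLA-DR, a lineage dump and BDCA-4 (CD304), assuming you're stimulating PBMCs. BDCA-2 falls on activated pDCs, particularly with TLR7 or TLR9 agonists, so you need a gate that holds when it fades.

- HLA-DR separates pDCs from basophils, which are also CD123 bright but HLA-DR negative.
- The dump should contain CD3, CD14, CD16, CD19 and CD56 in one colour. I'd include CD11c too, to remove conventional DCs and monocytes, which can gain CD123 in culture. Exclude only clearly positive cells, since activated pDCs can pick up a little signal.
- BDCA-4 generally holds up better than BDCA-2 overnight. Give it a bright fluorochrome such as PE or APC, and use it alongside CD123 because cultured myeloid cells can express it too.

Gate live singlets with generous scatter limits, as activated pDCs enlarge. Then take dump negative, HLA-DR positive cells, followed by the CD123 bright, BDCA-4 positive population. Check BDCA-2 within that gate without requiring it. Expect roughly 0.2 to 0.5% of fresh PBMCs, so stain one to two million cells per condition.

There are two swaps worth considering:

- If you need an activation readout, put the dump in the viability channel and use the freed channel for CD80, CD86 or PD-L1.
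- If the pDCs are already purified, drop the dump and use that channel for activation. After BDCA-4 bead selection, check that your staining antibody still binds.

For the first run, compare fresh, unstimulated overnight and stimulated cells from one donor, with a fluorescence-minus-one control for BDCA-4 on the stimulated sample. Use Fc block, and harvest with cold PBS containing 2 mM EDTA so clustered pDCs aren't lost at the singlet gate. If the unstimulated pDCs die overnight, 10 ng/mL IL-3 in all wells helps, although it can itself shift CD123 staining and activation markers.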